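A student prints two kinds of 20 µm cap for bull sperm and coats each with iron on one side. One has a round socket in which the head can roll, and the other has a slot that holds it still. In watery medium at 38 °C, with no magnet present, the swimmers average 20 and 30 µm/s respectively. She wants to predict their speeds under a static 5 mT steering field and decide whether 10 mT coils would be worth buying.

**Question 1. What speeds should she expect?**

She should multiply each field-free speed by 1.6, giving about 32 µm/s for the socket and 48 µm/s for the slot. Carrying over the original values could leave her about 40% too low. Doubling the field to 10 mT usually adds little, so speed alone is a weak reason to buy new coils.

**Question 2. Why would a field that supplies no propulsion raise the speed?**

The flagellum responds to how the head is held, and this can matter as much as drag. Cavity shape mainly affects beat frequency, with a locked head giving a faster beat. The field leaves frequency about the same but carries the cell farther on each beat. The likely cause is that restraining yaw, the head's side-to-side rotation, changes the waveform, although this is an inference. A simulation with a prescribed beat excludes that response and predicts a gain of only a few percent.

**Question 3. How should she check the prediction?**

The factor has a narrow evidence base, so she should calibrate both designs.

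1. She records each with and without the field at about 500 frames per second for three seconds.
2. She smooths positions over about 0.1 seconds to obtain average path speed, v.
3. She obtains beat frequency, f, from flagellar curvature. Alternatively, she subtracts a moving average from the cap's angle and finds the spectral peak, which also gives yaw amplitude.
4. She compares f and v/f separately, expecting the field to raise v/f.
5. She switches the field on and off while following one swimmer, looking for a reversible change, and watches empty caps for drift that would reveal magnetic pulling.

For travel times, she should use progress along the intended direction, since guided paths can be helical. A different species, viscous medium or narrow channel would require fresh measurements.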